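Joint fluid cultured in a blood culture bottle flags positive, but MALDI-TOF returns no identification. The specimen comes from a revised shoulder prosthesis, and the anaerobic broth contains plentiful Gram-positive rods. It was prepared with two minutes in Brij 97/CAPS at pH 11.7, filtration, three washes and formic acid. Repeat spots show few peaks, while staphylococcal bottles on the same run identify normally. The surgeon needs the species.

**Likely cause.** The rods may be *Cutibacterium acnes*, which this buffer reportedly lyses, allowing its proteins to escape during filtration. A sturdy Gram-positive wall is no assurance of tolerance. The same problem often affects *Neisseria meningitidis*.

**Immediate action.** Plate untreated broth anaerobically and identify the colonies. Extra formic acid cannot restore material that has gone into the waste.

**Confirmation.** Reports conflict and the explanation is unproven, so examine your own isolate.

1. Verify that its colonies match the database.
2. Suspend them without blood and give equal aliquots two minutes in either buffer or saline.
3. Filter both, compare their spectra, and count the retained cells by microscopy. Plate counts would miss dead, intact cells that remain identifiable.
4. Divide the buffer count by the saline count.

**Interpretation.** A small ratio, with a usable spectrum only from saline, implicates the buffer. Change the chemistry and revalidate it, and do not extend the incubation. If both aliquots fail, inspect filter retention and transfer to the spot. Repeat this assessment for every species your joint service needs to detect.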